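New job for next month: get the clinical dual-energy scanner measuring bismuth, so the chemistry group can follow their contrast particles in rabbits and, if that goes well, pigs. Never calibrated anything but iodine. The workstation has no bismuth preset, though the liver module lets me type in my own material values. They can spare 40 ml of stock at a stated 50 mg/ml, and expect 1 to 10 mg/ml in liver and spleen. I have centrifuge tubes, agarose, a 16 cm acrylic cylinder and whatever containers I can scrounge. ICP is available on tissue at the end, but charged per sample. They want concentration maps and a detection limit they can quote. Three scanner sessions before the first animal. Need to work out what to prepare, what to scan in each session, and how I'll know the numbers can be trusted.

First find out whether dual energy can separate bismuth from tissue at all. Its K edge at 90.5 keV puts the low to high kV ratio much nearer 1 than iodine's, close to the liver module's fat to tissue slope, so the decomposition may be unstable. I would plan on calibrated pre- and post-injection subtraction as the fallback.

Make 15 ml tubes at 0, 0.5, 1, 2, 5, 10 and 15 mg/ml in 1% agarose, using about 10 ml of stock. Mix in the particles at around 45 °C and chill quickly to prevent settling. Spend another 10 ml on independently prepared unknowns and spiked liver homogenate, including unspiked and fat-enriched blanks. Send the stock for ICP now, because every result depends on that stated 50 mg/ml.

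In session one, scan the standards in the cylinder, water-filled if hollow, or a similar-sized tub. Try every kV pair, with tin filtration if available, plus 120 kV alone. Choose the pair that best separates bismuth from tissue and fat relative to noise, and enter the slope of low against high kV HU as the ratio. Turn off any iodine beam hardening correction, which in Siemens LiverVNC is on by default and adjusts your ratio for size as though it were iodine's. Its effect on bismuth is uncertain, so check at each phantom size that the standards match the blank in the virtual non-contrast image. The module's mg/ml scale may still assume iodine, so convert its enhancement HU using your own curve.

In session two, fix the protocol and calibrate at rabbit size and in a roughly 30 cm water container for pigs. Measure a separate ratio and curve for each, since the ratio can rise or fall with size. Scan blanks and low standards ten times, repositioning between scans. The detection limit is about 3.3 times the blank standard deviation divided by the calibration slope, and the quantification limit uses 10. Quote both with dose, phantom size and ROI size, including variation between liver blanks.

In session three, measure the unknowns and liver samples blind by both methods. I would accept recovery within 10 to 15% above the quantification limit, recognising that 1 mg/ml may fall short.

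Scan every animal before injection, with reference tubes alongside and no iodine. Finally, buy ICP on about ten tissue samples spanning the range, including a control, collected straight after the last scan.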